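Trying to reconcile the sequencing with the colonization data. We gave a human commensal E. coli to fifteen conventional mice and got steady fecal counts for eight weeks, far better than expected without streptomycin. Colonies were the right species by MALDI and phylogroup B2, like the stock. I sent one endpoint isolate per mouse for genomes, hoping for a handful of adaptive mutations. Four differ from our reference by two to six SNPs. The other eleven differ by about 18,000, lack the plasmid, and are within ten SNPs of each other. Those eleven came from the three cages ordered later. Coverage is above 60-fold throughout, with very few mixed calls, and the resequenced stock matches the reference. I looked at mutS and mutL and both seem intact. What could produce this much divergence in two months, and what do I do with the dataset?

Those eleven are almost certainly a different E. coli strain, probably a resident that arrived with the later mice. Even a mutator would not accumulate 18,000 SNPs in eight weeks, let alone the same ones in eleven animals. MALDI and phylogrouping cannot separate two B2 strains. A contaminated or mistaken inoculum is the other possibility, if those cages were dosed separately.

1. Assemble the eleven genomes and compare their sequence type with your stock and other lab strains.
2. Test any pre-gavage feces, untreated mice from that shipment, and saved inoculum. Finding the strain before dosing settles its origin. Otherwise, ask the supplier about that room.
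3. Design chromosomal PCRs specific to each strain, and test archived feces or 20 to 50 colonies per mouse. One isolate cannot exclude your strain persisting as a minority.

Analyze the four true descendants for candidate adaptations, remembering that cage mates are not independent. Exclude the eleven from that analysis, and report their counts as total E. coli unless you can assign them to a strain. Even in the four confirmed mice, earlier counts could include residents.

For the repeat, screen every shipment on MacConkey before dosing, include uninoculated cages, and use a chromosomally marked strain with selective plating.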